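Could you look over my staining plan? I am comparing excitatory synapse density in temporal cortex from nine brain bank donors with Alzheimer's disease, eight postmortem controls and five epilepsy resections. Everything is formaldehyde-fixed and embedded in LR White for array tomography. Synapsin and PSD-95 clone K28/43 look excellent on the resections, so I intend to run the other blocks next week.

Change the clone first. K28/43 labels surgical cortex but gives almost no specific signal in identically embedded autopsy cortex, mimicking massive synapse loss. Try its siblings, starting with K28/77, then K28/74 and K28/37. The evidence is limited and qualitative, so titrate on serial 70 nm sections from several of your postmortem donors, alongside synapsin and an independent PSD-95 antibody. Look for puncta that span consecutive sections beside synapsin. Use one validated clone for every group, resections included, and confirm any deficit with another. Even working clones may not recover surgical densities.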